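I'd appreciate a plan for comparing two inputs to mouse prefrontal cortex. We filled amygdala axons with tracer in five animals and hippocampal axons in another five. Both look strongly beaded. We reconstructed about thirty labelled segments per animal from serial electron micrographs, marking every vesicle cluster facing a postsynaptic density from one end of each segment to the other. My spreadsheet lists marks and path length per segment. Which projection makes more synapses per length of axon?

Your marks are synaptic specializations identified by electron microscopy along whole segments, so you can use count divided by length directly.

Beaded axons cause trouble when swellings in a fluorescent fill are counted as synapses. Some are non-synaptic, and contacts between them go unseen, at rates that differ among labs and must be checked for each preparation. In your reconstruction, an empty bead received no mark and a shaft synapse received one. There is nothing of that kind to correct.

1. For each mouse, sum the synapses and divide by the summed three-dimensional path length. Express the result per 100 µm.
2. Plot all ten values, grouped by projection.
3. Estimate the difference between the group means with a Welch 95% confidence interval. Use mice as replicates, since segments from one brain are not independent.
4. Report your synapse criteria, the layers sampled and the length reconstructed per mouse.

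You can call the result synapse density, and the difference and its interval will answer your question.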